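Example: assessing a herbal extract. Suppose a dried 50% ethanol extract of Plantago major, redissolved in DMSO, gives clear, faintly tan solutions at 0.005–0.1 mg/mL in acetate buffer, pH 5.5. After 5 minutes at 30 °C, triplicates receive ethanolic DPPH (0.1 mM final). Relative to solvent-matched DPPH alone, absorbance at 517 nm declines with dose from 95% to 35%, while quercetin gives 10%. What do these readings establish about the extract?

Let's start with the size of the signal. At 0.1 mM, DPPH gives an absorbance of roughly 1.1 in a 1 cm path, so falling to 35% means losing about 0.7 units, or 65 µM radical. Could the extract's own colour fake that? A faintly tan solution probably contributes a few hundredths at 517 nm, and it adds absorbance, so it would slightly hide scavenging. The solutions are clear, and scattering would also raise the reading. An extract-only blank would remove this small bias.

Next we can ask whether there is enough reductant. If roughly 5–10% of the extract is phenolic, the top dose supplies some 30–55 µM in caffeic acid equivalents, each able to quench about two radicals. That comfortably matches the loss. Nor has the DPPH run out, since quercetin takes the signal down to 10%, probably near the floor set by the reduced product.

So we can conclude that the extract scavenges DPPH dose-dependently under these conditions, removing about 5% to 65% of the signal, with half-loss inside the tested range at this reading time. This establishes chemical radical-reducing activity, without identifying the compounds responsible or showing an antioxidant effect in living tissue.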